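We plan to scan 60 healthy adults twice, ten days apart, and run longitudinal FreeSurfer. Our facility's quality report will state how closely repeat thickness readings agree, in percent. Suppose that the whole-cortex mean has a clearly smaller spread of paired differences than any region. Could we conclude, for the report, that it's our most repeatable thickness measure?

Repeats from a single session can share errors and look too good, but yours are ten days apart.

An average beating its components does resemble a familiar trap. Averaging can diminish real differences between people along with error, so a quieter measure needn't separate them any better. For individual rates of thinning, this leaves mean thickness near or slightly above a typical region in reliability.

That trap requires a claim that depends on true variation between people. Yours concerns only how far a second reading falls from the first. Variation in thinning rates doesn't enter that quantity, so shrinking it can't undermine your conclusion.

Yes, you could call it the most repeatable under your protocol. For each measure, take the standard deviation of the paired percentage differences, divide by the square root of two, and report that as the error of a single reading.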